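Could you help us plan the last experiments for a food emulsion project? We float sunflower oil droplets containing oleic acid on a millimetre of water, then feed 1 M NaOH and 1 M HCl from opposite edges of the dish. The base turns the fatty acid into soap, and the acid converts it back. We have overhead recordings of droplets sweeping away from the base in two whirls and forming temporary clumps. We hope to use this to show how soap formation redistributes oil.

Concentrated acid and base entering a layer this deep can generate two whirls without any soap, possibly because the liquids differ in density. Movement away from the base is therefore insufficient evidence of Marangoni flow.

1. Prepare droplets without oleic acid, and run them with the same feeds, rate and depth. This is the most important control. Alkali can release soap from sunflower oil itself, so also use an inert oil, such as mineral oil, with and without oleic acid.
2. For each condition, average particle image velocimetry over about two minutes. Separately mark where clumps appear and break up.
3. Assign the two behaviours individually. Whirls that persist with plain inert oil do not require soap. Clumping that needs oleic acid and appears near the base points to soap. Check speeds for an additional soap contribution.
4. Exchange the feed positions and see whether the pattern follows.
5. Bring the bath and both feeds to one density using a solute with little surface activity. Buoyant whirls should fade. Until then, leave their cause open, because heat and salt gradients also survive the first control.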